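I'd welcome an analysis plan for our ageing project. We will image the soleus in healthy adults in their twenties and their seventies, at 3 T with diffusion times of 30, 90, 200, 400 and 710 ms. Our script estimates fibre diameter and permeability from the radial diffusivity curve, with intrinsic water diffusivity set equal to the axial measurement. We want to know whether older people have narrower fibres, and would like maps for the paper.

Build the paper around whether the age difference survives changes to that intrinsic diffusivity, D0. In a random permeable barrier fit, setting it too high narrows the estimated fibres and raises permeability, while setting it too low does the reverse. Modest errors can move diameters by tens of micrometres. An error common to everyone keeps the ranking, but your age groups may not share one. Agreement with textbook sizes won't help, because arbitrary plausible parameters also give realistic answers.

1. Average radial diffusivity across each soleus. Fit D0, the time scale τ and the density parameter ζ by least squares, with none fixed. Calculate diameter as 2√(D0·τ)/ζ.

2. Average each person's axial diffusivity over your four times from 90 ms upward, and divide their fitted D0 by it. The cohort mean should be around 0.9, but use your own value, as the evidence comes from just one scanner.

3. Rerun the regional fits three times, holding D0 at the axial average, at your ratio times that average, and somewhat lower. Tabulate the age difference for these and the free fits. Expect it to contract at high D0 and expand at low D0.

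4. For the figures, match voxels to a dictionary with D0 at your ratio times axial diffusivity. Limit τ as well, or it will gather near its upper bound. A workable window is 350–750 ms. Compare that with your cohort's average τ, since individual values vary widely, and try recalibrating if it disagrees. Don't present the cleaner maps as more accurate, because in simulation even the correct fixed D0 recovers diameter no better than free fitting.

5. Make no claim about ageing membranes. Permeability is √(D0/(4τ)), so with τ limited it mainly restates axial diffusivity, and releasing τ doesn't make it dependable.

If older fibres come out narrower in all four regional analyses, report that direction with the size from each. If the direction changes, say that these data leave the question open.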